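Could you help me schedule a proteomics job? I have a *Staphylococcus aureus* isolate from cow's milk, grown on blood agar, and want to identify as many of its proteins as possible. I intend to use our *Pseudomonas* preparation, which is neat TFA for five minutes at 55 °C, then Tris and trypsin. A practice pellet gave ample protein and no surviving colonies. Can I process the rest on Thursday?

Yes, but use bead-beating. With *S. aureus*, that TFA preparation could leave you with roughly a third of the attainable peptides, and neither of your checks would warn you.

Heat each pellet of 2 OD units in 500 µL of 2% SDS (95 °C, 10 minutes). Give it three 45-second rounds with 0.1 mm silica beads at 6.5 m/s, separated by 90-second rests. Spin for 5 minutes at 10,000 × g.

Capture 20 µg of supernatant protein on 150 µg of SP3 beads in 70% ethanol. Rinse three times in 80% ethanol and once in acetonitrile. Reduce, alkylate and leave with 1:50 trypsin overnight at 37 °C. Confirm inactivation afresh for this procedure.

Evidence for the size of the loss is narrow, so your isolate may differ. If you would still prefer TFA, first run both preparations in triplicate from one culture, with matched peptide loads and instrument settings and no match-between-runs. Keep TFA only if its fully cleaved peptide counts, protein coverage and precision hold up.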